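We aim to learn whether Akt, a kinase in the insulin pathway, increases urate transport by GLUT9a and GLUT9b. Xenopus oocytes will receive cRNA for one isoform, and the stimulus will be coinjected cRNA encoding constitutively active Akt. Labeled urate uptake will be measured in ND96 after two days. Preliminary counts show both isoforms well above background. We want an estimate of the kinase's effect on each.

Buffer choice needs special attention when added insulin must signal through the oocyte's endogenous receptor. In that setting, the potassium in ND96 can obscure stimulation, and treatment and uptake belong in K⁺-free medium. Here the stimulus is an already active kinase downstream of the receptor, so no step depends on the receptor responding. We will use standard ND96.

1. Oocytes from each frog will be randomly assigned to water, Akt alone, each isoform alone, or each isoform with Akt. Injection volume and transporter cRNA dose will be held constant. Matching groups with kinase-dead Akt will help control for the burden of expressing a second protein.
2. A time course will establish an interval over which uptake remains linear in the most active group. All groups will be assayed for that interval at 25°C.
3. Oocytes will be washed in ice-cold ND96, lysed individually and counted. Visibly damaged cells will be excluded before their counts are known.
4. Immunoblots of sibling oocytes will confirm Akt expression and phosphorylation of a downstream target such as GSK3. An unchanged uptake will be interpreted only if the kinase was active.
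5. Background will be subtracted within each batch. Water-injected cells supply the value for transporter-only groups, and the corresponding kinase-only cells supply it for coinjected groups.
6. With B as corrected uptake for the transporter alone and S as corrected uptake with active Akt, we will calculate S/B and show both underlying values.
7. Log ratios will be compared between isoforms, paired by frog, and reported as fold effects with 95% confidence intervals. The frog will be the unit of replication.

The conclusions will describe what active Akt does to each isoform in oocytes. Whether insulin itself produces the same effect is a separate question.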